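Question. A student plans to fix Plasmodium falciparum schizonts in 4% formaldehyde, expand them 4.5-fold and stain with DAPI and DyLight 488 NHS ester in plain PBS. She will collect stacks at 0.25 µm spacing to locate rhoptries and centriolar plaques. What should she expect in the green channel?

Model answer. The plan relies on a broad counterstain to reveal chosen structures. Such a stain can emphasise different things in different diluents, which causes trouble when the diluent favours something other than the target.

In these gels, for unknown reasons, dye in 3% BSA outlines the red cell, parasite and nuclear membranes, giving a signal that can be subtracted from DAPI to separate crowded nuclei. Someone seeking those boundaries would lose contrast in plain PBS.

Her targets, however, are protein-dense organelles, which are exactly what plain PBS brings out. She should expect prominent rhoptries and centriolar plaques. She can stain in PBS as planned, wash, re-expand in water and locate them directly in the green channel.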